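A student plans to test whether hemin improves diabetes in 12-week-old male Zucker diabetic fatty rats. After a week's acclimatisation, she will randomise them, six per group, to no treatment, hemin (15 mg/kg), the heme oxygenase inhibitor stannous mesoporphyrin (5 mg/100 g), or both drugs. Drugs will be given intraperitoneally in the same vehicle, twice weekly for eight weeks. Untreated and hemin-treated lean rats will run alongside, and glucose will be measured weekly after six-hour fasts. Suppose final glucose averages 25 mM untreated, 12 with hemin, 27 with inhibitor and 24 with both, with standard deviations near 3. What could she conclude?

I start with what produces the reading, which is usually an enzymatic reaction with blood glucose. Hemin breakdown yields bilirubin, which can depress peroxidase-based readings, and the inhibitor would prevent that too. But hiding 13 mM of glucose would take gross interference, which is implausible with this dosing.

Could the solvent or injection stress be responsible, since the untreated rats get neither? If hemin did nothing and injections lowered glucose, I would expect every injected group to fall. Instead, two groups receiving the same vehicle sit at 27 and 24 mM, close to the untreated 25. Any vehicle effect looks far too small.

I also wonder whether the inhibitor simply raises glucose independently, masking the benefit. Alone it adds only about 2 mM, within the noise, whereas with hemin it adds 12. Independent effects would predict about 14 mM with both drugs, well short of 24.

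I think she can conclude that hemin roughly halves fasting glucose relative to untreated diabetic rats, and that the effect very probably requires heme oxygenase activity. Glucose alone does not identify the isoform, or show whether the route is insulin sensitivity, insulin secretion or reduced food intake.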